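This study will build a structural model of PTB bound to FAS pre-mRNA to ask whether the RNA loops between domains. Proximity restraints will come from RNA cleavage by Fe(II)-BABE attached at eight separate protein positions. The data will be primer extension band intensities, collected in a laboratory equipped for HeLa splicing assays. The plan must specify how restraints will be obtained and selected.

Cuts lost in background become missing restraints, so reaction conditions will be chosen before any modeling. Purified components will not be assumed best. PTB cleaves FAS specifically in dilute nuclear extract, and the cuts are reportedly clearer there, although the evidence for that gain is slight.

Conjugates will be probed side by side in buffer and in 9% HeLa nuclear extract with 1 mM ATP and 20 mM creatine phosphate, at identical RNA and conjugate concentrations. Each condition will have a separate mock-conjugated, cysteine-free control.

After normalization to invariant bands, each score will equal conjugate intensity divided by matching control intensity. Scores of at least 2 will be classed as strong. Scores of 1.2–2 will be classed as weak and replicated. Restraints will require an active variant and reduced cleavage upon mutation of the domain or RNA site. Uncut regions will not be modeled as necessarily unbound.

Any disagreement in pattern will first be examined with mutants. The model will use the extract data if those cuts are reproducibly clearer, and the purified data otherwise.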